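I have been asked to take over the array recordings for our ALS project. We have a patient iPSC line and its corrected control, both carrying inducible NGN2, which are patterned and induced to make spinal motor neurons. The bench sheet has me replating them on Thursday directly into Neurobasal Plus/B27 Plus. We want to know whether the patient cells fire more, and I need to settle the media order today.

Is there any reason to hold back the Plus medium? There would be if I needed forebrain neurons, since newly induced NGN2 cells shift toward posterior fates when they meet it at replating. Those cultures need patterning before doxycycline and then a week in Neurobasal with retinoid-free B27 after replating. Mine are meant to be spinal motor neurons, so a posterior identity is what I want and the delay is unnecessary. I will order Plus, replate both lines into it on Thursday as written, and run our usual motor neuron stains.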